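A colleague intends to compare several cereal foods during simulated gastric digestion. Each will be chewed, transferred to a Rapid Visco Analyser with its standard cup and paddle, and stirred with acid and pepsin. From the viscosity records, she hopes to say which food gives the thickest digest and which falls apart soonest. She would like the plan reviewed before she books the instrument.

Loading the standard cup and trusting the trace assumes that the contents are well mixed. With chewed cereals, however, the paddle hauls the bolus around the smooth wall and mixes it poorly. This has received only passing mention, so the cause, the worst foods and the size of the error all remain unsettled.

The most important addition to her plan is therefore a pilot of every food, stopped early to see whether a lump is travelling with the paddle. If even one food does this, she should fit baffles. These are three plastic strips, each 1 × 1 × 50 mm, fixed upright at equal intervals inside the cup. With the standard paddle retained, the narrowest gap drops from 1.9 mm to about 1 mm. The arrangement gives mixing with breads, crispbreads, extruded rye and porridge, and she should repeat the inspection to confirm it with her foods.

For the main runs, she should throw away the chewer's first three boluses, determine each food's bolus dry matter, and add water to about 25% solids. Gastric fluid with pepsin, together with adjustment to pH 3, then gives a 1:1 dilution and 25 ml at about 12.5% solids. She should log every second for 120 minutes at 37 °C and 120 rpm.

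With baffles, the baseline will drop within five minutes, then hold or climb to a plateau. Brief spikes will die away after roughly 20 to 90 minutes. They may come from large pieces catching between paddle and strip, so their end merely hints at which food disintegrates soonest. Their duration does not track final particle size. For that, she should neutralise with bicarbonate and wet-sieve the same day through meshes from 3150 to 250 µm.

I recommend going ahead on these terms: any dragging puts every sample in the baffled cup at fixed settings, with final viscosities reported as comparative.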